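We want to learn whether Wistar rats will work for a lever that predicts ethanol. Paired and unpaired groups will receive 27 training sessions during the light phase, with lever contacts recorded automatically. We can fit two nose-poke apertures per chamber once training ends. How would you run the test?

Your rats must express the cue's value through something they have never done. Initial performance on unfamiliar equipment can understate motivation, possibly because of exploration or slow learning, though neither is established here. Even poking at your two apertures could thus be mistaken for indifference to the cue.

Ethanol cues can show reinforcement only in some later sessions, and only in sign-trackers, the rats that engage the lever. Brief habituation doesn't reliably prevent this. Experience is mixed, and other labs commonly get food-cue effects in one session, so check the timing yourself.

Identify sign-trackers, remove the port, fit the apertures, and run about four daily tests without ethanol. Present the lever for 2.5 seconds after each of the first three active pokes, then on variable-ratio 2. Inactive pokes do nothing. Allow 30 minutes from the first active poke, stopping at 60 if none occurs. Compare active-minus-inactive scores between groups across sessions, and between sign-trackers and the other paired rats.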